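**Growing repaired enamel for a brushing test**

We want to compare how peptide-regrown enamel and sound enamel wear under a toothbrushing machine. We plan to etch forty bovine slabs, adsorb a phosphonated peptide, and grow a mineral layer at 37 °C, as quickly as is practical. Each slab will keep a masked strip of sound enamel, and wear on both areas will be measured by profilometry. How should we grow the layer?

**Best answer**

Most people would worry about variation between teeth, but your masked strips give each slab its own reference.

I would look instead at the wish to hurry a step whose product must be well organised. A stronger push often sets off other processes, and the organisation suffers. In fruit fly salivary glands, a heat-activated gene starts DNA replication more synchronously after 35 °C than after 37 °C, probably because cells recover unevenly from the hotter shock.

Your equivalent of turning up the heat would be concentrating the calcium phosphate. A strongly supersaturated buffer can leave disordered deposits with or without peptide, even with trace fluoride, probably because spontaneous precipitation outruns growth from the surface. You would be brushing that deposit, and could blame its wear on a peptide that never had a chance to work.

Grow the layer in a slower-depositing medium such as artificial saliva, replace it daily, and allow about six days. Record the composition, since products differ and the evidence covers only one peptide family. Before committing all forty slabs, run a few alongside uncoated and unmodified-peptide controls. Look in cross-section for aligned crystals continuous with the enamel, and confirm hardness recovery by nanoindentation. If every group carries disordered mineral, change the medium before rejecting the coating. If only the coated slabs have an ordered layer, but it is thin, incubate longer before brushing.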